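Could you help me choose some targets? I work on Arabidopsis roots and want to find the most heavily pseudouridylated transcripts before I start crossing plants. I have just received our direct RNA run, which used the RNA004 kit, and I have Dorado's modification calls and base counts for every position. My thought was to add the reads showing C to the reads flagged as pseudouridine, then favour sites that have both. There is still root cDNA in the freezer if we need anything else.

Your kit is RNA004, which often reads real pseudouridines as ordinary U. Favouring C would demote good targets, and adding it could count variants or mismapping. Instead, make unmodified RNA from your cDNA by in vitro transcription and process it identically. Exclude variants and require 20 reference-matching reads called modified or canonical. Rank sites by modified fraction minus the control's false-positive rate for that centred 9-mer, keeping those reaching 20%. Trust a target highly only after independent support, such as root chemical mapping. Labs' results vary, so check your favourites against synthetic modified and unmodified versions.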